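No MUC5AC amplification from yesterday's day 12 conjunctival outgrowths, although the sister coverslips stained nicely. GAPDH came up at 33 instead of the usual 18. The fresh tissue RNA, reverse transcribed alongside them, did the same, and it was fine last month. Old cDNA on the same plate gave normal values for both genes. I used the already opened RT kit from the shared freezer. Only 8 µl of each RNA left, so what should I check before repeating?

The RT kit is the likeliest culprit. Normal results from old cDNA clear the qPCR reagents and primers, and previously good RNA failing too points to a shared step. A 15-cycle shift means roughly 30,000-fold less template, so the missing MUC5AC says nothing about your cultures.

First check your setup notes and the cycler log, since omitted enzyme, primers or dNTPs, or a wrong programme, would look just like a dead kit. Degraded RNA is less likely, unless both samples shared contaminated water, a thaw or a DNase step.

Leave the outgrowth RNA at minus 80 and test with any plentiful, recently proven RNA that your GAPDH primers recognise. Reverse transcribe equal amounts with the suspect kit and a new one, using fresh water and a no-RT control. If only the new kit gives a Ct near 18, you have your answer.

Include 1 µl of the tissue RNA with the new kit. If that still fails while the proven RNA works, check its integrity on a TapeStation or Bioanalyzer. Intact RNA suggests inhibition, so try a tenfold dilution. Degraded RNA means extracting again.

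Once the controls work, use 2 µl of each outgrowth RNA in a 10 µl reaction, which leaves enough for further attempts. Meanwhile, label the shared kit as suspect.

If GAPDH recovers everywhere but MUC5AC amplifies only from fresh tissue, don't spend more RNA chasing it. By day 12, outgrowths can lose the transcript and still stain, possibly from leftover mucin stores.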